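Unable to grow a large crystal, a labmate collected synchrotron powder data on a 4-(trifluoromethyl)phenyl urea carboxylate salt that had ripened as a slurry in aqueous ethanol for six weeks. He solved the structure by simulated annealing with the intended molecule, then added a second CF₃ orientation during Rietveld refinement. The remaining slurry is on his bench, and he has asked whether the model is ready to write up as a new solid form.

It is not ready, because annealing only positioned the molecule he supplied. Such long exposure to wet ethanol can transform this aryl CF₃ into COOH, though the likelihood is uncertain, and a second orientation could absorb the misfit. Powder maps may be ambiguous, so he should first compare the supernatant, washed powder and starting batch by high-resolution negative electrospray mass spectrometry. A drop of 23.998 Da indicates conversion. He should then remove the fluorines and look for two peaks around a flat carbon. If the solid proves to contain carboxyl there, he must refine and report a different compound.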